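A marker earns the name "specific" among the things it was tested against. Take it somewhere new, and it may label things that nobody examined.

Neuroscientists use the antibody CC1 to recognise the cells that insulate nerve fibres. A day after spinal injury in mice, it can also label nearby neurons, for unknown reasons. The count is inflated, and uninjured controls give no warning.

Geneticists have a mouse line for deleting genes in brown fat. Tests of the obvious organs make it look exclusive, yet it also acts in a few cells of the choroid plexus, a small brain structure seldom dissected. In both cases, good behaviour in one place cannot vouch for another.

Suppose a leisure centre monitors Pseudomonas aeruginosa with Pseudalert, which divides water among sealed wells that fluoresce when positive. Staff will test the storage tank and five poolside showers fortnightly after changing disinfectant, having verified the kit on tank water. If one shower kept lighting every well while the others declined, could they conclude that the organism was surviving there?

Here again, one signal is trusted beyond the place where it was checked, and whatever shares it will enter the total. The tank resembles the uninjured cord, and the shower the overlooked corner of the brain. Another bacterium living there could have its persistence credited to P. aeruginosa.

For this kit and building, that is only a suspicion. But in Legiolert, a similar test for Legionella pneumophila, false positives can repeatedly fill one outlet's trays while another point in the same plumbing gives true ones. Before judging the disinfectant, have a suitably contained laboratory test randomly chosen positive wells from every tray by species-specific PCR. Consistent confirmation would support survival. Any failure calls for testing the remaining positives and recalculating from confirmed wells, so keep each tray until its answer is in.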